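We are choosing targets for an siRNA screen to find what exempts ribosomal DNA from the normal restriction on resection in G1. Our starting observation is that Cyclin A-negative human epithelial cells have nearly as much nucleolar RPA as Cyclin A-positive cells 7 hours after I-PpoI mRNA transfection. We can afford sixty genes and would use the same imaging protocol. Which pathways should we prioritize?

Hold the library order until you have compared the two groups at 1–2 hours, because the exemption you want to explain may not exist. Early rDNA resection is largely restricted to S/G2. G1 signal emerges from roughly 4 hours, so a 7-hour image can conceal the restriction.

Run a pilot plate fixed at 0, 1, 2, 4 and 6 hours, plus your usual endpoint. Define positive nucleolar RPA against inactive nuclease wells and verify that CtIP knockdown reduces it. For each group, divide positive damaged cells by all damaged cells. The window varies between lines, so judge stage dependence at the first time when both groups have comparable γH2AX and S/G2 RPA exceeds background.

If G1 lags, redefine the screen as a search for factors needed for G1 resection after prolonged cutting. Include an early plate to identify general resection factors. Monitor nuclease levels and damage too, since reduced cutting could masquerade as a hit. Avoid building the whole library around break persistence, which is a plausible but untested explanation for the late response.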